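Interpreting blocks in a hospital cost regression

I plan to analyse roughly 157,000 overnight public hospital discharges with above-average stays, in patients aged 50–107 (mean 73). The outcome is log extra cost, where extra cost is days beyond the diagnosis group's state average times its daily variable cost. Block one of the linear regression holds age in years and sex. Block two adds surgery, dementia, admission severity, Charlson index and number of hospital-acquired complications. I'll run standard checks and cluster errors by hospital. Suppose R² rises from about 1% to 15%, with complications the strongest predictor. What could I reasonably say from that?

Let's follow one patient through. She arrives with her age fixed, and we enter it as a straight line. Skewed ages don't trouble us, because regression doesn't require normally distributed predictors. Curvature could matter, but it would have to be enormous to close a 14-point gap, especially when we already measure her stay against her diagnosis group. Our residual checks would show anything that large.

Next she spends days on the ward. An infection or fall may prolong her stay, but every day spent waiting for a rehabilitation bed also gives her another chance of a complication. At discharge we record only the totals, and calculate cost from those same days. This two-way relationship could considerably inflate a causal cost per complication, although it leaves the association intact.

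We can therefore say that, among these above-average stays, age and sex explain about 1% of the variance in log extra cost, and the clinical variables together add about 14 percentage points, with complications showing the strongest adjusted association. About 85% remains unexplained. We should describe the outcome as estimated excess bed-day cost, and would need complication onset dates before estimating savings from prevention.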